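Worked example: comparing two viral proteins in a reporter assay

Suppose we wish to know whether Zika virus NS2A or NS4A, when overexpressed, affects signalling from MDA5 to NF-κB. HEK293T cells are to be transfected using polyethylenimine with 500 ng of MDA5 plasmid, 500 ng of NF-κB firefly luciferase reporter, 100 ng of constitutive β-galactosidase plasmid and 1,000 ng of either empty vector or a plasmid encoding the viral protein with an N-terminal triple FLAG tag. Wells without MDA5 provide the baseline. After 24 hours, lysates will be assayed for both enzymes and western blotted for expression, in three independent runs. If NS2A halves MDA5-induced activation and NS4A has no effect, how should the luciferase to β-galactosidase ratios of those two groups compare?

Let's trace the signal from the DNA onwards. The plasmids enter cells together in polyethylenimine complexes, with equal total DNA in the groups we're comparing. Overexpressed MDA5 signals through MAVS, NF-κB enters the nucleus, and luciferase accumulates. Much of the DNA never arrives and some lysate stays in the well, but those losses affect both enzymes and largely cancel in the ratio.

Along the way, the viral proteins must insert into ER membranes, and a charged N-terminal triple FLAG tag could alter their orientation or interactions. That could matter when we extend the finding to native proteins during infection, and a blot wouldn't establish correct folding. Here, though, we are given what the expressed proteins do, so the tag doesn't change the prediction. Both also carry the same tag, which makes a general FLAG effect a poor explanation for a difference.

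Next, could the denominator move? If NS2A stressed cells and selectively halved β-galactosidase, it would hide the inhibition. A general loss of cells or translation would mostly cancel, however, and nothing here suggests such a large selective effect. The raw β-galactosidase readings would show it.

Finally, some luciferase comes from basal NF-κB activity, which remains when the induced part is halved. If baseline is 1 and MDA5 gives, for illustration, 10, halving the induced part gives 5.5, or 55% of the control. That correction becomes important only if induction is weak, which the wells without MDA5 will tell us.

We should therefore expect the NS2A group's luciferase to β-galactosidase ratio to be about half that of the NS4A group, with NS4A matching MDA5 plus empty vector. It will be slightly above half before baseline subtraction, and half after it.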